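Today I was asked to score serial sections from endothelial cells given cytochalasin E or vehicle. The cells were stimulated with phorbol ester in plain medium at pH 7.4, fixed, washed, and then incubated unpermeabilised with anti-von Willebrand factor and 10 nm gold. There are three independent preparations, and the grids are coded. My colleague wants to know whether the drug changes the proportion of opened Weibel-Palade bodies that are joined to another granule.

The antibody went on after fixation, so it could not have obstructed secretion. I would worry if living cells had been stimulated in it. Actin disruption alone merely leaves granules open for minutes, but together with antibody it boosts cumulative fusion, probably because trapped cargo stalls clathrin-mediated retrieval. That combination never occurred here, and no extra arms are needed.

I will score the fraction of gold-labelled granules clearly touching another granule, then compare drug with vehicle across preparations. That difference estimates the drug's own effect, with contact as my proxy for fusion.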